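Dear colleague,

Antibody depletion is meant to reveal whether T cells help a mouse survive infection. Oddly, removing either of the two main subsets can lower survival, while removing both leaves it near normal. Nobody knows why, though the remaining subset may do harm when unrestrained.

Protein truncation can give a similar surprise. Deleting part of a region abolishes function, yet deleting the whole region brings some back, possibly because the remnant had been misfolding. These cases share a pattern, if no mechanism: taking away some can be worse than taking away more. That brings me to your question.

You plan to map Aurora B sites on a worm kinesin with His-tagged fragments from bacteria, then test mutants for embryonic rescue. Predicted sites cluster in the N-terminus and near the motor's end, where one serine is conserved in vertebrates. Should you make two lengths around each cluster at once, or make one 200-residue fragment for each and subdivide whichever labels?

A 200-residue fragment holds only part of a motor, so it is your partial deletion. A construct like that can give no signal although a shorter piece of it is an efficient substrate. Misfolding is the suspected reason, and the evidence is too thin to give odds. If you subdivide only positives, you may never make the informative piece, and will credit all regulation to the N-terminus.

Take the first route. Unlike the immunologist, you can't remove the whole troublemaker, because it contains your serine. Instead, nest about 120 residues around the cluster, ending in loops and leaving flanks around each site. Supply INCENP, and count the region as positive if either length labels reproducibly with active kinase but not with dead kinase. Confirm the site and seek it in native protein, since cutting may expose it artificially. Then put that conserved serine into your rescue experiments, however much brighter the N-terminus looks.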